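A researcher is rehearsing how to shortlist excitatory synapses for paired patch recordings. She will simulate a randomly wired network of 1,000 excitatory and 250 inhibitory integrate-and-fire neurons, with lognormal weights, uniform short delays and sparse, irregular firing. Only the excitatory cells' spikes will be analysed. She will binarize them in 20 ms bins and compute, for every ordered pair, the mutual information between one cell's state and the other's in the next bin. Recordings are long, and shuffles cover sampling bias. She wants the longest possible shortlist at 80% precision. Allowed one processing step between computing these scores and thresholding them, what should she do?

The length of the shortlist depends on which unconnected pairs score as highly as real synapses, so the single step should remove the most troublesome of them. Finite sampling is already covered by long recordings and shuffles. Delay correction offers little, because the delays are uniform and much shorter than a bin. Some direct responses will fall within the same bin and be missed, but rescaling the scores cannot recover them.

Excitatory chains and shared input can produce false positives, which suggests pruning triangles or normalizing each score against its two cells' backgrounds. However, with sparse, irregular firing, transmission across two excitatory synapses is usually the product of two small probabilities. Random wiring also provides no pronounced hubs or assemblies. Normalization could help with unequal firing rates, but it would retain any pair with a strong, specific dependence, whatever its cause.

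That leaves the 250 inhibitory cells, which still act although their spikes are ignored. An excitatory cell that recruits interneurons can make another excitatory cell less likely to fire in the following 20 ms. Mutual information is positive for suppression as well as excitation, so this pair can rank alongside a true connection. Sparse firing limits the information in suppression, but does not make it negligible: for rare events, halving the expected coincidences scores about the same as raising them by 60%. With lognormal weights, most real synapses are weak, so these pairs can intrude well up the ranking, and 80% precision allows only one error for every four hits.

She should therefore give each score the sign of the pair's lagged correlation, positive when the second cell fires more often than chance after the first and negative otherwise. The necessary counts are already in the tables used to calculate the information. She can then threshold the positive scores at 80% precision against the known wiring. This is very likely to lengthen the list and is probably the best single step, although the gain depends on inhibitory strength.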